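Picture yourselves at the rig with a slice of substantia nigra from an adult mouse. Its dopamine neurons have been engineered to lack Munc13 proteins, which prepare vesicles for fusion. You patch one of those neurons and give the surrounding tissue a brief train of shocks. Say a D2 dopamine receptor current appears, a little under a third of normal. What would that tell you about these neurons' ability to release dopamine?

The shocks excite nearby fibers of every kind, and the receptors respond without telling you who supplied the transmitter. In these knockout slices, activating α2 adrenergic receptors with UK14,304 reversibly cuts the current by about half, probably by quieting norepinephrine axons. Control slices lose only about a sixth. A simple percentage of normal conceals that.

So, in both genotypes, take a baseline, give 1 µM UK14,304 for eight minutes, and check recovery with eight minutes of the antagonist idazoxan at 1 µM. Then report both the starting amplitude and what resisted the agonist.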